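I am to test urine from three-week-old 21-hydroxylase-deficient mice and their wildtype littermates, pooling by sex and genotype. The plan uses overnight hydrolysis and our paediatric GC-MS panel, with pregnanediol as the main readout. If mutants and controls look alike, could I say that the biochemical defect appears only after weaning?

I would be arguing from absence, using a list drawn up for a different species. Where disposal enzymes differ, a surplus can leave the body as compounds that nobody listed. Mice hydroxylate steroids more than human analogy predicts, so excess progesterone might escape this panel, and I would date the onset too late.

In adults, the established marker for either sex is tetrahydroprogesterone plus three hydroxyls, tentatively 6, 11 and 16. Tetrahydrocorticosterone is informative only in females, since normal males give no detectable peak. I cannot assume either pattern in pups, whose metabolism is still maturing.

I will therefore run full scans within each sex, keep the unknowns, and include adult mutant urine for reference. I will search the methyloxime-trimethylsilyl traces at the calculated m/z 683, 652 and 562, checking spectrum and retention index against tetrahydrocortisol. Any claim about onset will wait for those scans and for plasma progesterone from the pups.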